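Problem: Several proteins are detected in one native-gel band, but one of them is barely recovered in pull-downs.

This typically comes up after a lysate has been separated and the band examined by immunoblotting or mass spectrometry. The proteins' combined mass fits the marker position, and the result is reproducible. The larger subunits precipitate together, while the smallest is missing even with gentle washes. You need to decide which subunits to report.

Possible cause: The smallest protein may share the position without binding. Disordered proteins can form ladders of self-oligomers, and can also push their true complexes far up the gel. A good mass fit is therefore weak evidence.

Remedy: Measure where each candidate actually runs.

1. Write down all possible complexes, free subunits and self-oligomers.
2. Load serial dilutions of each pure subunit on native and SDS gels. Suspect oligomers if a native ladder reduces to a single SDS band.
3. Most importantly, assemble the candidate complexes, confirm their composition, keep them cold and load them next to the lysate.
4. Probe uncut lanes for every subunit, setting aside candidates that migrate elsewhere. For membrane proteins, do this only after matching detergent and lipid or spiking the standard into lysate.
5. Test whether the signal survives loss of its supposed partner, and check expression in rescued cells.
6. Repeat the pull-down in those lines to see which band binding follows.

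Report contacts where position and binding agree. These effects are not consistent across laboratories, so confirm them in your system.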